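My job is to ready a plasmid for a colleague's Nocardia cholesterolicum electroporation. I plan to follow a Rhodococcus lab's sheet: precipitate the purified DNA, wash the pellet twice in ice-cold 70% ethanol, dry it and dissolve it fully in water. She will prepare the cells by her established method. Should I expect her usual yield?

Chilled washes taken from a relative's protocol give me pause, since handling doesn't always carry over between species. This organism can clump when washed cold, and then transforms much worse than after room-temperature washing, probably because cells within clumps are poorly reached by DNA and the pulse.

But that requires cells to be in the tube during the washes. Mine holds only DNA, which will be back in solution before it meets any bacteria. Nothing on my sheet changes how her cells are treated.

With her normal amount of DNA, I expect her normal modest yield. I'll use the ice-cold ethanol as written.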